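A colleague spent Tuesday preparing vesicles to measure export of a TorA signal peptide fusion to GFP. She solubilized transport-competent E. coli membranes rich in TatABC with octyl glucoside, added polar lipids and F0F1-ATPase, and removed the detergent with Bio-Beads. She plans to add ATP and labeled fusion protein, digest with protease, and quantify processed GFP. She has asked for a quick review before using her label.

The preparation is sound but unfinished, and will probably transport almost nothing. Active source membranes do not ensure sufficient MPIase, a required glycolipid that reconstitution recovers poorly. She can keep her detergent and rescue this batch by fusing it 4:1 with liposomes containing purified MPIase and diacylglycerol, each ending at about 5% of total phospholipid. Freezing, thawing and sonicating three times accomplishes the fusion. A parallel fusion with diacylglycerol alone will check the dependence.

She should also measure protected, unprocessed fusion protein against input. Cleavage may fail, so counting only processed GFP could hide real transport.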